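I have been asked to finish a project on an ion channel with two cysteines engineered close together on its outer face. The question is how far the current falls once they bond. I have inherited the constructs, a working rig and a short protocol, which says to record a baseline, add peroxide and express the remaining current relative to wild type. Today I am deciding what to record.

A current lost to peroxide need not reflect a bond. One unpaired cysteine can cause strong inhibition that DTT won't undo, so dividing by wild type could exaggerate my answer. I need both single mutants alongside wild type and the double.

On fresh cells I'll try 1 µM copper sulfate for about 40 seconds, wash, then apply 10 mM DTT for a minute. A link should affect only the double mutant, outlast the wash and reverse. That dose isn't widely validated, so I'll take copper's estimate only if it disturbs my controls less.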